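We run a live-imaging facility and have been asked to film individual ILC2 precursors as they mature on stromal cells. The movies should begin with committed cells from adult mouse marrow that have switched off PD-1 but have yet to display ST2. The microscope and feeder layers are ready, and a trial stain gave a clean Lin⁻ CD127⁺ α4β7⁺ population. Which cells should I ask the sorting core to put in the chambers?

Along this pathway, α4β7 dims as IL17RB emerges, whereas IL18Rα outlasts commitment and declines only after ST2 is gained. Your clean α4β7⁺ population therefore omits most of the cells you want to film, and an IL18Rα-negative gate would miss them too. Request live singlets that are Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, and tell the operator to record α4β7 without selecting on it. This phenotype does not guarantee each cell's fate, so stain the filmed clones afterwards for CD25 and high ICOS.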